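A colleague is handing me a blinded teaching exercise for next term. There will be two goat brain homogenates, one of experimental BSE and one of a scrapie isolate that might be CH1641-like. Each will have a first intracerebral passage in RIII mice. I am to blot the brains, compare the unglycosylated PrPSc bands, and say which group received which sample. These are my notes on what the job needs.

My first question is whether band size can be trusted in this host. It can mislead elsewhere. Experimental goat BSE gives 21K in some tgShpIX mice and bank voles, and classical scrapie often gives 19K in bovine PrP and ovine VRQ mice. With those animals, I would identify BSE by its much lower transmission efficiency in VRQ mice than in both ARQ and bovine PrP mice, backed by individual blots.

These recipients are RIII mice, however. In this line goat BSE gives only 19K, and scrapie that transmits gives 21K. That holds for CH1641-like isolates too, so the uncertainty about the scrapie sample changes nothing. The ordinary comparison answers the question, and I have no reason to request three more lines.

I will begin by recording each mouse's group code and keeping its brain separate. I will prepare all the homogenates in the same way and digest them with proteinase K under our standard conditions, so that handling does not introduce a difference in migration.

Next I will run samples from both groups on the same gels, with known 19K and 21K controls nearby and an uninfected brain as the negative control. The difference is only about 2 kDa, so adjacent controls are a better guide than the ladder alone. I will use an antibody to the PrP core that detects both types.

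Then I will read the lowest of the three bands in every positive lane. If a lane is overloaded or too faint to place, I will adjust the loading and rerun it. A negative mouse has no band to classify, so it will go down as negative without a strain name.

Finally, I will write down my calls before the code is opened. Positive mice at 19K will identify the BSE homogenate, and positive mice at 21K will identify the scrapie. I will go ahead with the comparison as planned.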